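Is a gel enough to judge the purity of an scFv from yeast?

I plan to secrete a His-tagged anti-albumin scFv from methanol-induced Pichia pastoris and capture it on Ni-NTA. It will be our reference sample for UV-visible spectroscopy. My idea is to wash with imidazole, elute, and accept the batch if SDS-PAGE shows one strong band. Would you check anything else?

Gel bands come from stained protein, so other contaminants go uncounted. Nanobodies from methanol-induced Pichia can give a clean lane while carrying a yellow pigment that absorbs near 400 nm. It survives imidazole and, in practice, high salt and Triton X-100. The detergent lauryldimethylamine N-oxide (LDAO) removes it from divalent nanobody fusions, but your scFv needs its own test.

Work in 20 mM Tris, 150 mM NaCl, pH 8.0. Wash the loaded resin with 20 column volumes containing 20 mM imidazole, then divide it. Give one half 20 volumes of 1% LDAO and the other plain buffer. Rinse each with 30 volumes of detergent-free buffer and elute with 300 mM imidazole.

Estimate recovery by gel, since pigment may inflate A280. At equal protein concentrations, compare albumin binding and spectra blanked against elution buffer.

If even the concentrated control lacks absorbance at 350–500 nm, keep your original protocol. If neither half binds, troubleshoot first. If LDAO leaves color or costs protein or binding, choose another separation. If it clears the color and preserves both, use it routinely.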